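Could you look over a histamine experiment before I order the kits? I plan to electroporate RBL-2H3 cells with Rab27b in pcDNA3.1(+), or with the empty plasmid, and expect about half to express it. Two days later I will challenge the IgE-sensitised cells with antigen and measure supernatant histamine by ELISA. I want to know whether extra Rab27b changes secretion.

Add one day of G418 before the challenge. Your ELISA pools secretion from the entire well, and a real effect can go unseen in a half-transfected culture.

1. Confirm that both plasmids retain their mammalian neomycin-resistance cassette.
2. Electroporate at least twice your usual cell number, since survivor yield is uncertain.
3. After 24 hours of recovery, give both Rab27b and empty-vector cultures 0.6 mg/ml G418.
4. At 48 hours, wash and challenge equal numbers of viable, sensitised survivors. Include unstimulated wells and lysed wells for total histamine.

In electroporated RBL-2H3 cells, this schedule takes the EGFP-positive share from roughly half to roughly nine in ten. It also turns a barely visible Munc13-4 effect on β-hexosaminidase release into a marked one. A similar benefit is reasonable to expect for histamine, though it is not established for Rab27b.

Loss of untransfected cells probably explains the gain, but expression per cell may rise too, so avoid rescaling your result by purity. Order the kits and run the ELISA on selected cells from both arms.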